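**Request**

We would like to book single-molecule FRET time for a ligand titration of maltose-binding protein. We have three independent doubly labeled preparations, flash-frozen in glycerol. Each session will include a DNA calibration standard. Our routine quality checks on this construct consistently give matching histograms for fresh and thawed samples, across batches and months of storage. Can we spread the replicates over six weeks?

**Reply**

Instrument drift is the usual objection to a long schedule, and your DNA standard lets us correct for it.

Your plan does treat thawed protein as equivalent to fresh, which fails when freezing alters the molecules being counted. Labeled EF-Tu is such a case. Even flash-frozen in 25% glycerol, it can unpredictably gain a population at efficiency 0.9–1 that resembles its compact state, so it is best measured unfrozen.

For that to mislead you, your construct would have to respond to freezing too. One matching aliquot would say little, but repeated agreement across batches and storage times is exactly the evidence that justifies frozen stocks.

Go ahead with three sessions, two weeks apart. Thaw a different preparation for each, run the standard and the complete titration, and treat the three fitted curves as your replicates.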